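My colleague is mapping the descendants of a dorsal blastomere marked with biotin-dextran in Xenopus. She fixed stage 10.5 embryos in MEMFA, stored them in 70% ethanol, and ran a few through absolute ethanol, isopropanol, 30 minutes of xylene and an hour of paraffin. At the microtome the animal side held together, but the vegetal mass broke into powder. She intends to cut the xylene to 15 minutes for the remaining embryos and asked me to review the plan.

I would lengthen that step to overnight. Crumbling suggests xylene damage to anyone trained in general histology, but in yolky gastrulae it may mean that leftover alcohol kept the wax out. Halving the time would make that worse. She should dehydrate fully in ethanol and isopropanol, clear in pure xylene for 12–16 hours, and infiltrate at 65°C for one hour. Biotin-dextran stays detectable. Support comes from one laboratory's qualitative experience, and the mechanism is unproven, so she should first split some spares, change only the clearing time, and compare intact sections per embryo.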